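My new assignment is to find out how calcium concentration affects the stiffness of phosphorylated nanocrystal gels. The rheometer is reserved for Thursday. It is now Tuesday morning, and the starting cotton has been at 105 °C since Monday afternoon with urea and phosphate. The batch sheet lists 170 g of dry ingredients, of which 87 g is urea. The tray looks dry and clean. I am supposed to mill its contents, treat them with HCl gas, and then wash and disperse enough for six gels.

Before planning calcium levels, I need a usable dispersion, and milling today puts that at risk. One night probably leaves most of the urea behind. With no wash beforehand, the residues enter the reactor too, and cellulose in that state blackens almost on contact with HCl at room temperature. No later cleanup would rescue my gels.

The balance will have to set my schedule. Losing all the urea would leave 83 g, or about 0.49 of the starting solids, and retained ammonia should add a little. I will keep the oven ventilated at 105 °C and plot that fraction morning and evening. The end of the straight decline is too early to stop, because unstable products are still decomposing. I want a nearly flat curve, probably late Wednesday or Thursday. Then I will remove the tray, since further ammonia loss causes acidity and browning. A faintly tan surface is acceptable.

Nobody knows exactly how much residue is too much, so a spatula tip goes into the gas first. If it turns black, curing continues. I am moving the rheometer booking to next week.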